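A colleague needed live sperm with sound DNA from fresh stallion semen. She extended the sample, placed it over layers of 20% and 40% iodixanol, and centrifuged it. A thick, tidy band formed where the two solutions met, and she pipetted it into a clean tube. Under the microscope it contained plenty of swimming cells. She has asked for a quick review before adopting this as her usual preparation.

That band probably retains the damage, since dead and DNA-fragmented sperm also stop on 40% iodixanol. Separating them takes a 30% layer (1.163 g/ml), in which they sink while most intact sperm rise. She should mix extended semen 1:1 with 60% stock and sandwich 2 ml between 2 ml each of 40% and 20%. After 20 minutes at 1,000 × g, she should harvest only the 20%/30% interface. Support for this cutoff is still limited, so she should compare each band's fragmentation and viability with the unprocessed semen.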